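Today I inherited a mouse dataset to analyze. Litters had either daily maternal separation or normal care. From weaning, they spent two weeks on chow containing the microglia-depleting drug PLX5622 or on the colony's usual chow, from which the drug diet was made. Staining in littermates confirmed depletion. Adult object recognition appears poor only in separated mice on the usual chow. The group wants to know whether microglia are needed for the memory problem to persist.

My first question is whether the separated controls represent separation alone. That becomes doubtful when newborns get brain injections of empty liposomes as the control for clodronate. Microglia swallow the particles, the anesthetic and needle add their own insults, and depletion might then prevent a deficit that needed those extras.

These mice got the drug in food, and the controls simply ate what the colony always eats. They received no second challenge, so their deficit already estimates the effect of separation. Saline or sham groups would have nothing to control for. The ordinary two-by-two analysis is right.

I will fit rearing, diet and their interaction, accounting for litter and cage. For each sex, I will report separated minus normally reared performance on each diet, followed by the difference between those effects and its confidence interval. I will also look at the drug's effect in normally reared mice, since a gap can close because the comparison group got worse. If the separated mice improve and the gap clearly shrinks, I will report support for microglial involvement.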